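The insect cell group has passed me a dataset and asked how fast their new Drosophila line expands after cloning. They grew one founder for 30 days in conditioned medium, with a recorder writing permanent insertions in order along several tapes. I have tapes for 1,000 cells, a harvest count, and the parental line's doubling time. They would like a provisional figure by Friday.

Fitting the tree and its dates simultaneously is my first choice, but that means about two weeks. I'll start SciPhy now, with a 30-day origin, separate tape rates and unequal insertion frequencies.

For Friday, I'll build UPGMA on order-aware distances, scale every branch by 30 over the root height, and fit birth-death-sampling with the dates locked. I must leave those dates alone. Refitting them with an editing model on that topology could more than double my answer, perhaps because misgrouped cells make ancestors seem unedited and ancient.

The provisional figure needs caveats: its interval ignores tree uncertainty, divisions may be dated early, and saturated tapes or a changing editing rate could spoil it.

I'll let the sampling fraction float, with a second run at 1,000 over the harvest count, because imposing that ratio can distort growth.

They'll get net growth r and its interval. I can't assume this thinly tested approach transfers to fly cells, so I'll compare exp(30r) with their count and ln(2)/r with the parental doubling time.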